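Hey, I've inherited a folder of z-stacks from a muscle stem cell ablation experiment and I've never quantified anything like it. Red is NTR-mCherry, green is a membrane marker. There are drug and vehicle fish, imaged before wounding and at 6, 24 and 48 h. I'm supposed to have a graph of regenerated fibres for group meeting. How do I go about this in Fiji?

I'd count fibres by hand with Cell Counter and plot one value per fish, as automatic segmentation struggles with packed fibres. The usual readout is new, lasting red fibres in the wound, because labelled stem cells pass mCherry to the fibres they build. Check the driver line and drug timing with whoever ran the experiment.

- Open the stacks through Bio-Formats as composite hyperstacks and check the voxel size under Image > Properties. Have someone code the filenames so you score blind.
- Find the wound at 6 h from the disrupted green outlines. Save a region covering that somite in the ROI Manager, and use the same landmarks and depth at every time point.
- Set the display range on a few vehicle fish and keep it fixed, provided the acquisition settings match.
- Count an elongated red cell with a green outline spanning the somite as a fibre. Leave out round cells and bright specks, which may be precursors or debris.
- Step through the slices with Plugins > Analyze > Cell Counter, marking each fibre once and saving the markers. Avoid maximum projections, which merge overlapping fibres. Image > Stacks > Reslice gives cross-sections that help separate them.
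- Count a fibre as regenerated only if it turns red at 24 or 48 h and stays red. Tally separately any that were red before wounding, or that turn red by 6 h and then fade. In drug fish, the latter are probably injured fibres that took up mCherry from dying cells, and counting them would understate the ablation effect.
- Count all intact green-outlined fibres in the region too. Ablation removes the red label itself, so fewer red fibres alone doesn't prove that repair failed.

Plot counts against time, with a dot per fish and the mean and 95% confidence interval for each group. The pre-wound images give you the baseline, and I'd expect the clearest difference at 48 h. If the same fish were followed, compare their regenerated counts at 48 h with Welch's t-test. Otherwise, compare red fibre counts at 48 h.

If fibres are too crowded to count, measure the percentage of the region that is red using one fixed threshold, and label it as area. Short of time before group meeting? Score just the pre-wound and 48 h stacks, checking doubtful fibres against 6 h, and show a representative image from each group.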